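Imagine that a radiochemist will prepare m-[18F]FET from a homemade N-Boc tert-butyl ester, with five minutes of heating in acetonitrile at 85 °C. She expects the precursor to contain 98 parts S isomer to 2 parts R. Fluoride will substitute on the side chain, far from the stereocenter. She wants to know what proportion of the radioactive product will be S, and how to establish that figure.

Chiral HPLC peak areas give enantiomeric excess as ee = 100 × (S − R)/(S + R), so her expected starting value is 96. Carrying that over to the product fails, because this ester partly racemizes during heated labeling.

Assume that base removes the alpha proton from a fraction f of the molecules, and that reprotonation gives either enantiomer equally. This is the likely mechanism, but it is an assumption. That fraction contributes no excess, so:

ee(product) = ee(precursor) × (1 − f).

Rearranging gives f = 1 − ee(product)/ee(precursor). A product measurement alone therefore cannot separate poor starting material from loss during labeling.

The S percentage is 50 + ee/2. Hydroxide elution costs roughly 20 points of ee, predicting a little under 90% S. Tosylate costs about half as much, predicting a little over 90%. An N-trityl tert-butyl ester is the best bet for doing better, although its advantage may partly reflect other differences.

With her present ester, she should elute with tetrabutylammonium tosylate and measure both ee values on a column shown to resolve the racemate.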